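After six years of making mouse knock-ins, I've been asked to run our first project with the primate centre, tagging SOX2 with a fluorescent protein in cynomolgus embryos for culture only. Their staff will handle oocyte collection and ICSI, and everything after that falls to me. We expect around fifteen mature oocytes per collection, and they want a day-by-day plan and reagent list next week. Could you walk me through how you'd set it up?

I'd make a C-terminal mNeonGreen fusion, or use P2A with a nuclear reporter if you only need to identify cells. Confirm that approvals cover editing and your culture endpoint.

Order Cas9 protein, three synthetic guides near the stop codon, injection buffer, HEPES-buffered handling medium, HECM-9 with serum or the centre's proven medium, oil, a whole-genome amplification kit and SOX2 antibody. Sequence the parents, build a guide-resistant donor with 800 bp arms, and validate in cynomolgus pluripotent cells.

1. On day 0, inject zygotes once two pronuclei appear, about 6 to 8 hours after ICSI. Two-cell injection helps in mice, but in cynomolgus it seems to lower knock-in, and four-cell injection more so. Start with 50 ng/µl Cas9, 25 ng/µl guide and 10 to 20 ng/µl linear donor. Culture at 37°C in 5% oxygen and 5 to 6% CO2.
2. On days 1 and 2, record cleavage.
3. On days 3 to 6, follow compaction and refresh medium every other day.
4. On days 7 to 9, image blastocysts for nuclear signal in the inner cell mass. Genotype both junctions and the other allele, or fix for staining.

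Expect roughly ten to twelve zygotes and three to six blastocysts per collection, sometimes with no knock-ins. If positives are scarce, suppress competing end joining with 100 ng/µl CasRx mRNA and four POLQ guides at 50 ng/µl each. The gain with Cas9 protein is uncertain, so compare against control guides. Budget for three or four collections, keeping two uninjected controls each time. Rehearse on their rig with mouse zygotes first, and agree the ICSI time early, because your injections may fall late at night.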